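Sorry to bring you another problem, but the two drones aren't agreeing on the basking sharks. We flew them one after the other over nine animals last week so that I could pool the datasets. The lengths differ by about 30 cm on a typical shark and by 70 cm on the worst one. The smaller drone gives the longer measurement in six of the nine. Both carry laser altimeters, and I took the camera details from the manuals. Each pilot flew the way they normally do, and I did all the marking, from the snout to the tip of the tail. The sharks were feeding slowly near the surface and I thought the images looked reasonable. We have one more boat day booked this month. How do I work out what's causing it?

Start with the existing images. Six of nine could easily be chance, so my best bet is scatter from posture and depth. Blindly remeasure three to five frames per shark per drone. If each drone varies by around 30 cm against itself, frame choice, marking or noisy heights could explain the gap.

- Tail sweep and depth are likeliest, since both shorten the apparent length. Use straight, shallow frames with a clear tail tip and similar gape.
- Piloting differences would show as gaps that track height, tilt or position in frame. Check whether the biggest gaps, in either direction, involve the lowest flights. Tilt and bad readings over water can put laser heights out by perhaps 30 to 40 cm, which is over 2% of length from 15 m but under 1% from 45 m. Agree on one height, with the camera straight down and the shark centred.
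- Laser errors may also show as jumps or mistimed readings, so inspect the 70 cm case first. Synchronise clocks and correct for tilt and mounting offset.
- Manual specifications can miss video cropping, giving a consistent percentage difference. Calibrate both cameras on land, in your usual recording modes, over a measured length at three heights.

On the boat day, fly both drones over a floating pole of known length, with several hovers at each pilot's usual height and around 45 m to see which scatters least. Then repeat on sharks, swapping pilots to see whether the difference follows the person or the aircraft. Agreement on the pole alone points to posture, depth or marking.

If a steady offset remains, correct it against the pole. If it's only scatter, pool the data with that uncertainty included.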